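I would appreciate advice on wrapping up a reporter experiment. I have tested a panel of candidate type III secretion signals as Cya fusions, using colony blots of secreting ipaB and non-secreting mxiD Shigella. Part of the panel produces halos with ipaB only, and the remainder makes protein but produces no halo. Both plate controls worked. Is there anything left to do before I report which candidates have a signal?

Yes, the whole remainder needs testing in broth. Your halos establish secretion, but plates can overlook a substantial share of real signals even when expression and controls are sound.

Harvest both strains during exponential growth, including known secreted and non-secreted fusions. Immunoblot cells and medium for Cya, with the medium concentrated about 25-fold relative to the cells. Reprobe every construct to confirm that cAMP receptor protein stays with the cells and that ipaB releases IpaD.

Then ask what proportion got out, since a faint band from a hugely expressed fusion is insufficient. Divide the medium's band intensity by the medium-to-cell ratio of culture volumes loaded. Divide that corrected value by the sum of itself and the cell intensity, using unsaturated bands throughout. Compare with your references, as there is no validated cutoff.

Report clear ipaB-only release as a signal. Report expressed fusions with no release, or only such a trace, as negative, and recheck their start codons. Leave anything with failed expression, failed controls or mxiD release undecided. State which assay supports each result.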